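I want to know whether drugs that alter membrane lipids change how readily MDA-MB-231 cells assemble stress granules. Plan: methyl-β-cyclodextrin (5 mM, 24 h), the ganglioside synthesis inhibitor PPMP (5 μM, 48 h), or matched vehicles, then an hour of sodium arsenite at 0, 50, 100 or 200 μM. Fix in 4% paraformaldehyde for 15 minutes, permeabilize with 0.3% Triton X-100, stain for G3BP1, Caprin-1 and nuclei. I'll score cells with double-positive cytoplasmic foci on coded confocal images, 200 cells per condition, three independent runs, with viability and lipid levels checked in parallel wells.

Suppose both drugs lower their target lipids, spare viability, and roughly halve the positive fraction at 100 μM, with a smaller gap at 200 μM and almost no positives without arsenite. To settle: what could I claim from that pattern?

I could claim that both lipid-altering treatments make MDA-MB-231 cells less ready to assemble stress granules in response to arsenite. About half as many cells respond within an hour at 100 μM, and stronger stress partly overcomes the deficit.

The dose pattern fits reduced sensitivity with the assembly machinery still able to work. A gap should be most visible at an intermediate dose and narrow at 200 μM, as vehicle-treated cells approach their ceiling and drug-treated cells catch up. At a single time point, this covers either a higher stress threshold or slower assembly.

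Could the foci in pretreated cells be nonspecific aggregates? To distort the counts, these would have to be common, contain both G3BP1 and Caprin-1, and appear only with arsenite, since the drugs alone give almost no positives. Cytoplasmic foci that contain both markers and rise with arsenite dose are just what stress granules should look like. Any extra aggregates scored in treated cells would also raise their positive fraction, making the reduction look smaller. They cannot explain the halving, so I can count these foci as stress granules.

Preserved viability argues against cells simply being too sick to respond, and the lipid measurements confirm that each drug did its intended job. Matched vehicles and coded images cover solvent effects and scoring bias. Agreement between two chemically unrelated drugs, one extracting cholesterol and the other blocking glycosphingolipid synthesis, supports a role for membrane lipid composition, although it does not identify the step affected.

I'll plot the positive fraction against arsenite dose, using the three runs as the replicates, and report that cholesterol depletion and inhibition of ganglioside synthesis each reduce the sensitivity of stress granule assembly to arsenite in these cells.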